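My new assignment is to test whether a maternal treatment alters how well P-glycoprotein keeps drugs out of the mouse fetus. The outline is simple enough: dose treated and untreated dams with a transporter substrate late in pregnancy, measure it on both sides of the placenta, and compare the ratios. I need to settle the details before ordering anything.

The choice of substrate will decide whether I can see anything. Digoxin is tempting because it is little metabolised and weakly bound. But the mouse pump faces the gap between two syncytial layers, and junctional pores run from one cytoplasm to the other. A thin molecule with low membrane permeability can apparently cross without encountering it.

In the model, the pump's effect scales by 1/(1 + 2Pgj/Pdiff), with Pgj the junctional permeability and Pdiff the passive membrane permeability. So I want high passive permeability and a minimal projection diameter above about 1.4 nm. Molecular weight won't tell me that. Paclitaxel qualifies, and I'll use it.

The price is protein binding. Its free fraction can be around three times higher in fetal than maternal plasma, and treatment might shift either. After infusing to a verified plateau, I'll measure both fractions by equilibrium dialysis in every age-matched group and convert each concentration to its free value before taking ratios.

The size rule is provisional, so I'll ask for knockouts to establish my actual working range.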